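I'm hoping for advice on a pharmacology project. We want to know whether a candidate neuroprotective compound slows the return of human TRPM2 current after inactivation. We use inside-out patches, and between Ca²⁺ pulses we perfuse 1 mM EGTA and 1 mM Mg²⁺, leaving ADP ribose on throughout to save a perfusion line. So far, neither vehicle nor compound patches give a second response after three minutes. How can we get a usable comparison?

Switch the interval solution to 10 mM CDTA, and remove both Mg²⁺ and ADP ribose from it. Inactivated human TRPM2 appears to grip Ca²⁺ so strongly that the nanomolar residue in EGTA prevents recovery, leaving your compound nothing to slow. CDTA lowers the calculated level to a few picomolar or so. Mg²⁺ would compete for it, and continuous ADP ribose stabilizes the very state you want to empty.

Dissolve the CDTA with 140 mM Na-gluconate and 10 mM PIPES, and titrate to pH 7.1 with NaOH. Supplement all bath solutions with 10 µM dioctanoyl-PIP₂ and 200 µM AMP, and buffer the pipette with 1 mM EGTA.

Validate this with vehicle first, since the evidence for human recovery is only qualitative. On one patch, an EGTA wash should fail where an equally long CDTA wash restores part of the response.

Then compare treatments using identical schedules of a few fast 1–2 s agonist pulses, as each pulse inactivates recovered channels. Fit normalized peaks against summed wash time and compare both time constants and plateaus. Any effect applies to these conditions and may not carry over to neurons, whose Ca²⁺ is far higher.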